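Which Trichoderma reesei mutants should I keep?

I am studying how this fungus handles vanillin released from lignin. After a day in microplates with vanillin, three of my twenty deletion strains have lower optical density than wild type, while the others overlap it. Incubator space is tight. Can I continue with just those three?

Hold on to the other seventeen until you have grown them on vanillin agar. With furfural, fungal deletions can look normal in wells despite clearly impaired colony expansion. That evidence is narrow, so check whether it applies to vanillin by comparing both formats yourself. Include zero, moderate and strongly inhibitory doses, with wild type and three independent replicates. Record germination, time until growth and subsequent radial speed separately, allowing several days. Compare each strain's treated/untreated speed with wild type's. Repeatable sensitivity in either format earns a strain its place.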